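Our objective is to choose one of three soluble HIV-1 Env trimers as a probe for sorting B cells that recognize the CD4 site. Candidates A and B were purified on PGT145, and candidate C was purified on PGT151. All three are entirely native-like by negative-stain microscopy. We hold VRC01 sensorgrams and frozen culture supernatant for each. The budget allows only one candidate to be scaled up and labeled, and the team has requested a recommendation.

We will defer the choice until construct and column can be separated. Antibody columns enrich particular glycoforms, which may differ at epitopes remote from the one used for capture. Apex selection can depress CD4-site binding in well-formed trimers, so choosing the highest existing response could favor C merely because of its purification.

**Preparation.** Each supernatant will be split across PGT145, PGT151 and a less selective 2G12 reference. We will record recovery and keep size exclusion identical.

**Primary measure.** At matched capture, we will titrate VRC01 Fab and compute occupancy as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass). Constructs will be compared within each column.

**Supporting measures.** We will examine dissociation separately and survey the other major epitope clusters. PGT121 will not be used as a loading control, because V3-glycan binding can also shift.

**Decision.** We will recommend the construct and column that together best preserve the CD4 site at a usable yield, and retain that column during scale-up. No correction factor will be applied to the old data, since the expected direction comes from just one genotype.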